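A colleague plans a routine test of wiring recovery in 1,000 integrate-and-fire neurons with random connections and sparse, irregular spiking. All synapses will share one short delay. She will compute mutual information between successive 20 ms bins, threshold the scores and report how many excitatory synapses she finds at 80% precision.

The plan will miss many recoverable synapses, because anticorrelated pairs also score highly and, being mostly unconnected, drive the threshold upward. She should multiply each score by the sign of n11·n00 − n10·n01, where the counts describe sender firing (1) or silence (0), followed by the receiver's next state. Keeping just the positives can multiply her yield by seven to nine. Varied delays would call for inspecting fine cross-correlograms first, but hers are short and uniform.

She should filter by sign, regress out background (mean outgoing times mean incoming score, without the pair itself) and only then set the threshold.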